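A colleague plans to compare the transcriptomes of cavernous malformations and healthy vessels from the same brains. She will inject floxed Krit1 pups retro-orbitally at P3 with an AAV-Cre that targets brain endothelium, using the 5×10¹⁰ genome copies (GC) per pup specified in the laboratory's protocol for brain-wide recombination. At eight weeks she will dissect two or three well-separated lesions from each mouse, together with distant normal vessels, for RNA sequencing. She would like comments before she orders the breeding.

The paired comparison is sensible, but the dose needs to be established first. It comes from a protocol meant to reach as much endothelium as possible, whereas she needs a few lesions, unaffected vessels between them, and mice that live eight weeks. At that dose she risks early deaths, and her healthy samples could contain recombined cells or small lesions.

A modest reduction may not be enough. With Cre-dependent AAV-PHP.V1-KRAS(G12D) in tamoxifen-treated P5 Cdh5-CreERT2 mice, cutting an ordinary dose sixtyfold to 1×10⁹ GC still gives dozens of arteriovenous malformations and shortens survival. About two lesions and adult survival come at 3×10⁷ GC. Deleting Krit1 at P3 could require quite a different amount, so she should find her own figure as follows.

1. Reserve enough of one vector lot for both the pilot and the main experiment.
2. Inject small groups at P3 with 5×10¹⁰, 5×10⁹, 5×10⁸, 1×10⁸, 3×10⁷ and 1×10⁷ GC, keeping the route and volume constant. Include littermates given a matching vector without Cre.
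3. Monitor the animals under agreed humane endpoints, and record every death or early euthanasia through eight weeks.
4. Count lesions throughout each brain, since a systemic injection does not determine where they arise. Note whether there is enough normal tissue between them to dissect cleanly.
5. Select the dose at which most mice survive with about two or three separate lesions. If none meets that target, move about threefold from the closest dose and repeat.
6. Use pilot tissue to confirm that those lesions yield enough RNA and that distant vessels show little or no Krit1 recombination.

My recommendation is to order only the pilot litters now, and to breed the sequencing cohort once the lesion counts and survival have fixed the dose.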